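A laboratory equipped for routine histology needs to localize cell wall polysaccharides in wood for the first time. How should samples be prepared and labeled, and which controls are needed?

Use immunofluorescence on unembedded sections.

1. Fix 3 mm blocks overnight in 4% paraformaldehyde after vacuum infiltration.
2. Cut wet, 20 µm sections on a sliding microtome. Fragile samples are better embedded in LR White.
3. Block with 3% BSA in PBS for 30 minutes.
4. Apply LM10 (xylan), LM21 (mannan) or LM19 (pectin) at 1:10 for two hours.
5. Wash, add fluorescent anti-rat secondary (1:200, one hour), wash and mount in antifade. Far-red dyes avoid most lignin autofluorescence.

Include unstained, no-primary, known positive and target-digested controls, imaged at identical settings. Before accepting a negative hemicellulose result, pretreat with 0.1 M sodium carbonate and then pectate lyase, since acetyl groups and pectin can hide epitopes.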